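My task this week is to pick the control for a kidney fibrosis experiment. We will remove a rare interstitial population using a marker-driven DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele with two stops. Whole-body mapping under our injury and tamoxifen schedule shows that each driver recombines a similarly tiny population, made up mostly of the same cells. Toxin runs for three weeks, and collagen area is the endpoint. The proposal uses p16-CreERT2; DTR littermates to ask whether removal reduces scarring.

I start by asking which cells each driver would leave with only one stop. Trouble can arise when one driver covers an abundant lineage, as an albumin driver does in liver. A little read-through across so many cells could turn weeks of toxin into a separate source of fibrosis. In that setting I would keep the broad driver and DTR in my control, since omitting that driver would conceal the damage.

Our mapping shows that neither driver is broad. Both act in tiny, largely shared populations, so very few cells are left with a single cassette, and the tubules and nearly all the interstitium keep both. There is no large exposed lineage to give the Dre control priority.

Matching the p16 knock-in is therefore the better use of our one group, because altering that locus could affect the response to injury. I will approve the proposed littermates, give both groups identical tamoxifen, toxin and injury schedules, confirm depletion, and compare collagen area per mouse with the genotypes masked.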